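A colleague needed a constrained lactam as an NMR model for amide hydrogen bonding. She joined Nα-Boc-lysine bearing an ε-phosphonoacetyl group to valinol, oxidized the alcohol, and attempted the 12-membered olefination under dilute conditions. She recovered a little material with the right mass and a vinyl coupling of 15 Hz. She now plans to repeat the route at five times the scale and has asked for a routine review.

The data support the desired E-lactam, but the precursor should be redesigned before scaling up. Chains with two secondary amides commonly lose around half or more of their material at this closure.

The most valuable change is a temporary 2,4-dimethoxybenzyl (Dmb) substituent on lysine's ε-nitrogen. The lysine–valinol amide may seem the natural place to bend the chain, yet Dmb there can abolish cyclization, probably because it shields the neighboring aldehyde. That explanation is an inference, and a small pilot should confirm the benefit for her substrate.

She should restart from Nα-Cbz-lysine, since Boc also tends to impair closure. Reductive amination with 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid in methanol, overnight at 40 °C, installs Dmb. Phosphonoacetylation, valinol coupling and oxidation follow in that order.

For closure, she should deliver the aldehyde over two hours into Zn(OTf)₂/TMEDA/triethylamine (2.2/1.2/4 equivalents) in THF and stir overnight at about 5 mM. Treatment with 9:1 TFA/thioanisole for four hours at 50 °C restores the ring NH she wants to observe and also removes Cbz.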